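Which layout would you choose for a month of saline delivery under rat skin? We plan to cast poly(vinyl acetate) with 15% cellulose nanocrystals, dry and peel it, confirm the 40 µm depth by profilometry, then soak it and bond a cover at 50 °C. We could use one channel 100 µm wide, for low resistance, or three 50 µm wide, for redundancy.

Best answer: Both layouts would be approved before meeting the conditions they must survive. An early check passes failures along with successes when it never tests what separates them. Batches of antiviral particles, for example, can have normal counts yet protect poorly, probably because particles missing the active genome segment are counted too.

Your profilometer likewise passes grooves that won't stay open. It will overstate delivery for either layout, and make the wide one seem a safe choice.

In this composite, cast channels keep only about 25–50% of their depth through soaking and bonding, so expect 10–20 µm. Leave the dried film on its mold and heat-press it between PTFE sheets at 90 °C for one hour, using the lowest pressure that lets test pieces survive bonding. Press the cover too, and check sealed cross-sections.

Then take the three narrow channels. The wet roof is soft enough to stick to the floor, and even pressed 100 µm channels collapse after implantation. On limited animal evidence, 50 µm ones keep working for weeks.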